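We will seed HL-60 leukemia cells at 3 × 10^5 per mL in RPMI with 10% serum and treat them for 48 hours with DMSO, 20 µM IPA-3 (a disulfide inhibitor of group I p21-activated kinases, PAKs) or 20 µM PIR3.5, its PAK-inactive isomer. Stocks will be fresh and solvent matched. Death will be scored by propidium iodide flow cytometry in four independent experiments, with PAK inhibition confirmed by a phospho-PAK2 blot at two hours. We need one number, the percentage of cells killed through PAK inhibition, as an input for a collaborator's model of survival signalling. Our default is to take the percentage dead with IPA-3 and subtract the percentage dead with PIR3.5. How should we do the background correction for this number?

The arithmetic has one easy flaw, which is that cells killed by the background cannot be killed again. If 60% die with IPA-3 and 20% with PIR3.5, subtraction gives 40%, whereas the share of otherwise surviving cells killed is 40/80, or 50%. That correction, though, assumes that PIR3.5 reproduces all of IPA-3's other toxicity and that this acts independently of PAK inhibition.

The dose bears on both assumptions. At 20 µM and 3 × 10^5 cells per mL, you supply about 70 fmol of disulfide per cell, against perhaps a few fmol of glutathione and far less PAK. Serum thiols will consume some, and cells regenerate glutathione, but those serum thiols are at most comparable to the dose. Substantial thiol stress is therefore a real risk.

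PIR3.5 is also a disulfide, but moving the ring substituents can change its reactivity, uptake and protein targets. Being inactive against PAK does not make it equally toxic elsewhere. Even a perfect match would leave a problem, because PAK survival signalling may help cells withstand that stress. Inhibition could then kill many stressed cells and few unstressed ones, and your collaborator would receive the interaction as a pure PAK effect.

Fresh stocks, matched solvent and four repeats do not separate these possibilities. The two-hour blot shows early inhibition, but not what caused death by 48 hours. Even low death with PIR3.5 would not exclude toxicity specific to IPA-3.

No background correction of these three arms can therefore deliver the number you need. Report them as compound effects, and obtain the model input with a non-disulfide group I PAK inhibitor, at a dose that keeps phospho-PAK2 suppressed through the exposure. Calculate 100 × (treated − DMSO)/(100 − DMSO) from the percentages dead in each experiment. Attribute that value to PAK only to the extent that an inhibitor-resistant PAK rescues the killing.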